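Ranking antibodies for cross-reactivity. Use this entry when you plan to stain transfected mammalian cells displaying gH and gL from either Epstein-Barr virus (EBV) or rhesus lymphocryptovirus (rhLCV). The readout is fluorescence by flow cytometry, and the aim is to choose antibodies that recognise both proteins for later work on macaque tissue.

Each fluorescence value arises from both antibody binding and the amount of gH displayed, usually from a gene copied out of a database. A poorly expressed antigen can therefore make a useful antibody look specific to EBV.

1. Translate the rhLCV insert and compare it with PX501811 around residue 614. RefSeq NC_006146.1 replaces four residues of this same-strain infectious clone with five others. The frame is intact, so ordinary plasmid checks pass.
2. Order new constructs from PX501811, because the RefSeq version is reported to express much less well from mammalian constructs.
3. If an existing plasmid has the RefSeq segment, change only that segment and run the original beside it with identical vector, tag and gL supply. The segment is the likely cause of the deficit, but that is unproven.
4. Measure surface gH through a shared extracellular tag, since neither rhLCV version can be assumed to reach EBV levels.
5. Rank the antibodies using the PX501811 version, comparing cells with similar tag signals so that abundance does not decide the shortlist.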